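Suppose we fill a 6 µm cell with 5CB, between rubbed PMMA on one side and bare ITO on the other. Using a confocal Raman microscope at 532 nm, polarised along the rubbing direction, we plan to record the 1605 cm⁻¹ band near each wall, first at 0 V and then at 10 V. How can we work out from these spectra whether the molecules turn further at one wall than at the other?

Divide the 1605 cm⁻¹ intensity S in every spectrum by that spectrum's 625 cm⁻¹ intensity N. The reason follows from how the counts arise.

Write S = C × A, where A depends on orientation and C is the collection efficiency. The raw ratio is then

S_off/S_on = (C_off/C_on) × (A_off/A_on).

In this cell, switching changes C by different amounts at different depths. That makes the raw ratio much larger at the PMMA, mimicking an anchoring difference.

The 625 cm⁻¹ band comes from the same volume and is unchanged by rotating the polarisation in the cell plane, so write N = C × B. Dividing cancels C:

R = (S_off/N_off)/(S_on/N_on) = (A_off/A_on) × (B_on/B_off).

Thus R isolates reorientation provided that B also ignores out-of-plane tilt, which is unproven. To check, integrate off and on depth scans, and validate another reference if N changes proportionally much more than a polarisation-insensitive marker fixed in the PMMA.

Expect most of the raw gap to cancel. Compare R at resolved positions inside the 5CB, and credit different reorientation only with a remainder larger than the noise.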